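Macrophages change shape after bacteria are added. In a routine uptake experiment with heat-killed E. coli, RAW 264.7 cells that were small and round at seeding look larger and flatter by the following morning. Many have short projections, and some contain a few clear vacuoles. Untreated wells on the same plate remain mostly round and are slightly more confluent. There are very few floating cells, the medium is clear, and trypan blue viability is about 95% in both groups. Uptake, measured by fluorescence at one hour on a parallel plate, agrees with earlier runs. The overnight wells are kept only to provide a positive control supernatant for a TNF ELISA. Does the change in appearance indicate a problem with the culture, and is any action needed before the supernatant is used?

Nothing is wrong, and the culture needs no attention. RAW 264.7 cells normally enlarge, flatten, extend projections and develop vacuoles in response to LPS and other components of heat-killed E. coli. Activation also slows their division, which explains why the untreated wells are slightly more confluent. Clear medium, 95% viability and normal uptake all support using the supernatant.

Collect it as planned, spin at about 500 g for five minutes to remove cells, and assay it or freeze single-use aliquots at -80 °C. Take the untreated supernatant too, as a baseline. TNF will probably exceed the top standard, so try 1:10, 1:100 and 1:1,000 on the first ELISA.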